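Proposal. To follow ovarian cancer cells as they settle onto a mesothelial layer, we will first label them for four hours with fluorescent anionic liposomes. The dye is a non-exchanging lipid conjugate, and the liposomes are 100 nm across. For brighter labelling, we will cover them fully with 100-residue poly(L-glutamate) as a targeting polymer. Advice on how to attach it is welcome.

Review. Dye hopping into the mesothelial membranes is the obvious objection, but your non-exchanging conjugate answers it.

My concern is that you are covering a surface that already sticks to cells. Any covering can take away that adhesion, and chains crowded together on end anchors probably stand up as a hydrated barrier, even if they bind well when lying flat.

Your bare liposomes would label the cells unaided, so a lipid-anchored coat could leave you with fainter cells and lost tracks. In one ovarian cancer line, dense end-grafting of this polymer cuts association to about a tenth of the bare level, despite similar charge. Adsorbing it over a polycation raises association about tenfold.

I recommend depositing poly(L-arginine) on the anionic liposomes and then adsorbing the poly(L-glutamate). Don't shorten this by adsorbing it straight onto cationic liposomes, which brings no improvement. Before any tracking, give your cells layered and bare particles at 1 µg/mL for four hours, subtract autofluorescence, correct for particle brightness, and keep the coating only if it wins.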